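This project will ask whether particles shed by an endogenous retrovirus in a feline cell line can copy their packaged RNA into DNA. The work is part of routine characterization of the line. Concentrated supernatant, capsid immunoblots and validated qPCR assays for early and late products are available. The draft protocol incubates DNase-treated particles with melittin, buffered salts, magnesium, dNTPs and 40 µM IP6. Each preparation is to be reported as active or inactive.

We will first split every preparation three ways, adding 6.7 mM neutralized ATP, 6.7 mM neutralized CTP or water. Permeabilized MLV synthesizes DNA poorly without millimolar ribonucleotides, so the draft mix alone could produce a false negative. Whether feline particles share this need is uncertain, and the paired reactions will test it.

The primary outcome will be late DNA per unit of input capsid, above a control lacking dNTPs. No preparation will be called inactive from unsupplemented reactions. Core recovery will not guide decisions, because GTP, UTP and excess IP6 protect MLV cores without restoring full activity.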